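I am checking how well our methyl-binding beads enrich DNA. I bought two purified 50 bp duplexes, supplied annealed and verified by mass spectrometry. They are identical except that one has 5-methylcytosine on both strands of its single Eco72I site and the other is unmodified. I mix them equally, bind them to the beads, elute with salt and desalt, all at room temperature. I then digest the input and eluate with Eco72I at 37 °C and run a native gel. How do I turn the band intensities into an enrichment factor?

You can read the intact fraction as methylated DNA and the cut fraction as unmethylated DNA.

That reading fails when a sample contains sites methylated on only one strand, because Eco72I cuts those partly and spreads them across both sets of bands. Your duplexes were annealed before mixing, however, and nothing in the procedure melts, copies or methylates them. Each molecule therefore has both methyl groups or neither, and there is no need to calibrate a hemimethylated response.

1. Digest each pure duplex alongside the input and eluate. Start with 1.8 units per pmol of duplex for 16 hours at 37 °C, keeping the DNA amount, buffer and volume the same. Include an undigested lane.

2. Confirm that the unmodified duplex is completely cut and the methylated duplex remains almost entirely intact. Put some unmodified duplex through the elution buffer and desalting step too, since leftover salt could inhibit digestion and mimic enrichment.

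3. Image the gel without saturating any band, and subtract the local background. With an intercalating stain, add the signals from both product fragments. Check that they have stayed on the gel and stain adequately.

4. For each lane, calculate the methylated fraction as M = intact signal / (intact signal + product signal). The input should give about 0.5, which checks your mixing and quantification.

5. Calculate the ratio of methylated to unmethylated DNA, R = M / (1 − M), for the eluate and the input. The enrichment factor is the eluate's R divided by the input's R.

6. Repeat the binding independently and report the spread. If the eluate's product bands are too faint to measure, use your detection limit to give a lower bound on enrichment.

The resulting factor describes how strongly your bead procedure favors the fully methylated duplex over the unmodified one.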